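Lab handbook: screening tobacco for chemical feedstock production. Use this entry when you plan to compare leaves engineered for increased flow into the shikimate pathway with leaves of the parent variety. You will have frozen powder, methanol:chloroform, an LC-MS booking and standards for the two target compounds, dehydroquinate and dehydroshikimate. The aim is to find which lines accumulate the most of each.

1. Check the targets. Phenylalanine in arogenate-rich leaves needs alkaline preparation, because about half the arogenate otherwise becomes phenylalanine. Neither target here is affected by that conversion.
2. Extract the powder on ice for an hour in 2:1 methanol:chloroform with an internal standard, to track handling losses, and centrifuge.
3. Partition with chloroform and plain water, freeze-dry the upper phase, and resuspend in 80% methanol without NaOH, because the alkaline method recovers less of both targets.
4. Calibrate against each standard, since responses differ, and rank the lines per gram of leaf using these unbuffered extracts.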